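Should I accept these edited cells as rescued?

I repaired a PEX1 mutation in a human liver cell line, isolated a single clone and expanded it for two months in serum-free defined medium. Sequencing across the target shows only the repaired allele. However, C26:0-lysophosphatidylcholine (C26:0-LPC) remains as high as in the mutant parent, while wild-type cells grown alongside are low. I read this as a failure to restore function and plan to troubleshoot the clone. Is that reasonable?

Your culture descends from one cell and has grown for two months in defined medium, which makes your reading reasonable.

C26:0-LPC can mislead after liver-directed correction in an animal. There, repaired hepatocytes sit among unrepaired cells and exchange lipids with a mutant body, and this particular pool can stay high for months despite recovery of total liver C26:0. The exact reason is unsettled. Your flask has no uncorrected organs supplying it, and repeated division has diluted away the founder cell's lipids. The wild-type culture also shows that cells with working peroxisomes keep this marker low under your conditions.

Go ahead and treat the clone as unrescued:

1. Check copy number and sequence the full coding region. A deletion that removes a primer site can hide an allele, and a second mutation can spoil the repaired one.
2. Blot for PEX1.
3. Stain for catalase, which should appear in puncta if peroxisomal import works.
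4. Measure C26:0-LPC in independent clones beside both controls.

Choose a clone in which import has recovered and the marker approaches wild type.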